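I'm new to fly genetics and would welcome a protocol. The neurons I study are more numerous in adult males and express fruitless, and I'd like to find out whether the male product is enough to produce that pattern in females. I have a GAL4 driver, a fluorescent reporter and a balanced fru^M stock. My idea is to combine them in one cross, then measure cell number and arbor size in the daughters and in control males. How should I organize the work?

Plan for two kinds of fru^M female, because the other fru allele can change your answer. Your single cross gives fru^M/+. In the male-specific Tk-GAL4 neurons of the adult brain, those females show an incomplete labeled set, whereas females with fru^M over the fru^4-40 deficiency match males in cell number and main projection volumes. Both have one FruM-producing copy, and the difference is unexplained. Whether it applies to your neurons is open, so a low count from fru^M/+ alone would not show that FruM is insufficient.

First, make a version of your reporter stock that carries fru^4-40, recombining any third-chromosome transgenes with the deficiency as needed.

Second, cross fru^M to both versions. Score the fru^M/fru^4-40 and fru^M/+ daughters separately.

Third, raise females lacking fru^M as a baseline, plus +/+, +/fru^4-40 and fru^M/fru^4-40 males to show what the alleles do by themselves.

Fourth, keep the labeling tools the same throughout and look up where each is inserted. Anything at fru is part of the fru genotype. The fru^FLP knock-in, for example, acts as a partial loss of function, though this is known only from Tk-GAL4 counts in males. If you need a recombinase for brain neurons, Otd-nls:FLPo is an option outside the locus.

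Fifth, recognize your cells by location and projections, and compare counts per hemibrain. For arbor size, trace the neurons, register them to a standard brain and compare volumes.

Finally, act on the counts. If both female groups are below males, regard neither as fully transformed, and look into labeling and a requirement for doublesex, which is still in its female form. If both reach male numbers, your simple cross is adequate for counting. If only the deficiency females reach them, continue with fru^M/fru^4-40.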